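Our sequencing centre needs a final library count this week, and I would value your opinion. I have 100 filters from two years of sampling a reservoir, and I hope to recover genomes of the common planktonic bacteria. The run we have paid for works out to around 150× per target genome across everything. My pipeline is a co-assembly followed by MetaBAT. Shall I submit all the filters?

Submit them all if you can switch to a multinomial mixture of raw read counts, such as MetaGen. It accounts for counting noise and turns additional filters into useful contrasts. MetaBAT relies on coverage estimates, which become unreliable at your 1.5× per filter.

To stay with MetaBAT, choose around 15 filters spanning the seasons, sequence each to 10×, and calculate their depths separately after co-assembly.

Reports conflict, and recent versions may suffer less. Decide by splitting a simulated 150× freshwater dataset both ways and measuring each tool's precision and recall.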